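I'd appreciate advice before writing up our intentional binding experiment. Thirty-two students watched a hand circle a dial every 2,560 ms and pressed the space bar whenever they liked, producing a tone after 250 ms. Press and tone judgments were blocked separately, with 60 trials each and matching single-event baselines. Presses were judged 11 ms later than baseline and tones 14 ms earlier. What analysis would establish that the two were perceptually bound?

A few reports of the wrong event move both means inward by approximately their frequency times the delay. Your shifts divided by 250 are about 4% and 6%, so three slips per 60 trials could explain them. Blocking does not prevent this.

Return to the untrimmed trials, with the press as time zero. For each student, fix normal press and tone densities from the baseline means and variances, moving the tone's by 250 ms. Then compare three accounts by maximum likelihood:

1. The null uses those densities unchanged.
2. The false-report mixture draws from the wrong density with probability p, shared across judgments.
3. Causal inference, with a free causal prior, pulls the signals together in proportion to their variances. Fit both probability matching, which integrates on some trials, and model averaging, which blends integrated and raw estimates.

Compare AIC within students, calling gaps below about 2.5 ties, and check recovery on simulated 60-trial blocks. Commit beforehand to reporting p, counts of best fits, and group shifts with and without students favoring false reports. Binding is supported where causal inference wins.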